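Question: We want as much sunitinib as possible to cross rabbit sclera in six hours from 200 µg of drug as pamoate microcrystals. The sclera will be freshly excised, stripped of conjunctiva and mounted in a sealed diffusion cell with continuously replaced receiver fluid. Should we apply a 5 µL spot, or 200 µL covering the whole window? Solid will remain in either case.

Best answer: Drug building up in the receiver is the usual concern, but your continuous flow prevents that.

You are choosing how widely to spread a fixed dose. Spreading can backfire when it also increases contact with something that carries drug away. Under a living conjunctiva, a large bleb of these crystals can give several times lower retinal levels than a compact one, probably because blood and lymph remove more.

That requires a circulation, and your tissue is excised and bare. With solid keeping the donor fluid near saturation, ordinary diffusion applies, and total transfer rises with wetted area. Use 200 µL, cover the window evenly, and collect the receiver fluid as usual.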